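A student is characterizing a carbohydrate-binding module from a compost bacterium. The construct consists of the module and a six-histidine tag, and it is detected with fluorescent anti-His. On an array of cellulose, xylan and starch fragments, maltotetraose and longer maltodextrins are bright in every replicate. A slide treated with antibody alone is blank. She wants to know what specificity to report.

Fluorescence marks retained antibody, so each spot's signal can come from the module, its tag or the antibody itself. With a maltose-binding protein tag, the second contribution is substantial on maltodextrins and can survive maltose, which calls for maltotriose during binding and washing. Here the tag is six histidines, which form no maltodextrin-binding site. The blank slide excludes the antibody, leaving the module as the source. She should subtract background, average the replicates and report maltodextrin binding as usual. Adding a competitor could suppress the real signal.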